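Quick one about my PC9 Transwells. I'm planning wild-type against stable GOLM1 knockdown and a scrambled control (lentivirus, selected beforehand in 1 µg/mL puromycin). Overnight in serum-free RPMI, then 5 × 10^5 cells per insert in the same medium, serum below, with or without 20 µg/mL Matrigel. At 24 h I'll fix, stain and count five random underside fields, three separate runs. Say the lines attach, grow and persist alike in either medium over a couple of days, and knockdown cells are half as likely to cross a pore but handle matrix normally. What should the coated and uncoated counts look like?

The underside count depends on how many live cells sit on the filter, how likely each is to cross a pore and, in coated inserts, how well they deal with the matrix on the way.

The first thing I'd wonder about is survival, since the cells spend a night without serum and then another 24 hours in the upper chamber. If knockdown cells tolerated that badly, fewer would cross even with normal motility. But you've specified that the lines attach, grow and persist alike in either medium over a couple of days, which covers the roughly 40 hours involved. Any losses or divisions are therefore shared, and they drop out of the comparison. Puromycin selection is over beforehand, and the scrambled line has been through the same transduction and selection.

That leaves pore crossing. On uncoated filters, halving the chance of crossing gives about half as many cells underneath. On coated filters, cells must negotiate the Matrigel and then pass through the same pores. The matrix costs every line the same fraction, so the twofold difference carries through. At 20 µg/mL the coat is thin, and that shared reduction may be modest.

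For illustration, if the controls gave 200 cells per field uncoated and 120 coated, the knockdown would give about 100 and 60. Each line would have a coated-to-uncoated ratio of 0.6. The lower coated count would thus be fully explained by the migration defect, with no separate defect in matrix invasion.

Expect wild-type and scrambled to match, and the knockdown to give about half their counts on both coated and uncoated inserts, allowing for scatter between fields and runs. Coated counts should be somewhat lower in all three lines, with the same coated-to-uncoated ratio in each.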